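Why would anyone deliberately make an assay work less well?

The protein APC helps tag β-catenin for destruction. In a purified reaction with fully active kinases, so much is tagged without APC that good and poor variants look similar. Partly inhibiting one kinase leaves room for them to differ.

Likewise, cold detergent leaves membrane raft proteins undissolved whether they are held tightly or weakly. Warming the extraction to about 20°C can release the weakly held protein while the normal one stays put.

Differences shrink near the top of a scale, whatever the chemistry.

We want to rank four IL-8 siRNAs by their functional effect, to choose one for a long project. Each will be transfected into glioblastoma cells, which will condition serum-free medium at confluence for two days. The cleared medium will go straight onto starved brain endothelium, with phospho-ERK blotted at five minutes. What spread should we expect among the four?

This ranking asks a strongly driven response to resolve graded losses, although all inputs above its ceiling give much the same output. The siRNAs correspond to the APC variants or raft proteins, and full-strength medium to the unrestrained kinases or the cold. The four may therefore bunch near the control, probably because surviving IL-8 and redundant factors saturate ERK activation. An excellent siRNA could be rejected with the poor ones.

No inhibitor or temperature shift is needed, since potent medium can simply be diluted until knockdown becomes visible. Titrate control medium through 1:5, 1:20, 1:50 and 1:100, going further if the signal holds. Choose a point just under the plateau, with 1:20 as the first candidate, and dilute every medium identically in serum-free medium. Expect only partial loss of phospho-ERK even then, and check the ranking against an IL-8 ELISA.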